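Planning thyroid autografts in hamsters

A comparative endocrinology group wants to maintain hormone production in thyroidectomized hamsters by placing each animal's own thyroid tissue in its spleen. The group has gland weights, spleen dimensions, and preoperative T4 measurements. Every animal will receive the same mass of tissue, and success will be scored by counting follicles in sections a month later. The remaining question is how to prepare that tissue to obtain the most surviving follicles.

A final follicle count reflects how much tissue escapes injury during preparation, survives until blood arrives, and then grows. Considering oxygen alone suggests pieces of 0.2–0.3 mm, but that ignores the first loss.

1. Treat a fragment as a cube of width d, and suppose that cutting damages follicles and capillaries to depth t on every face.

2. Each dimension loses two layers, leaving an intact core of width d − 2t.

3. Divide core volume by total volume to obtain the undamaged fraction, (1 − 2t/d)³. A dose of mass M thus supplies M(1 − 2t/d)³ of intact tissue, however many pieces it contains.

4. Assume that t is 0.05 mm. The calculated fraction is about 13% at 0.2 mm, 30% at 0.3 mm, 51% at 0.5 mm, and 63% at 0.7 mm. The coarsest cut preserves about five times as much as the finest.

5. Weigh this against central hypoxia. In the mouse spleen, perfusion returns in roughly two days, which probably limits that cost. Thyroid pieces of 0.5–0.7 mm can survive there, whereas 0.2 mm pieces tend to be lost.

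6. Increase d until safe delivery sets the limit. In mice this is about 0.7 mm, beyond which the thin spleen may bleed.

7. Choose the needle to suit the tissue. A 20G needle accepts 0.7 mm pieces despite its roughly 0.6 mm bore, because they deform. Trimming them to fit would sacrifice intact core.

The resulting rule is to use the largest safely injectable pieces. However, the damage model is untested, results from different laboratories are mixed, and mouse dimensions may not transfer to hamsters. Pilot several widths at equal mass, including the largest that can be delivered safely. Record bleeding and needle gauge, since injection can also injure tissue. At four weeks, count intact follicles every 50–75 µm through the spleen, note any necrosis, and adopt the safe size that preserves the most.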